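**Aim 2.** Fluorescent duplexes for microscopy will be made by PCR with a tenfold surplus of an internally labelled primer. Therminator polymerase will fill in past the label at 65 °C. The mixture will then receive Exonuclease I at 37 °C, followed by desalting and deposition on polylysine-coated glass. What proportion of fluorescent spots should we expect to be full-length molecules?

**Reviewer's comment.** Nothing here terminates synthesis before cleanup starts. Reactants that stay together can keep accumulating products after the nominal endpoint. The bonding proteins SpyTag and SpyCatcher apparently do so in stored gel samples despite boiling, possibly through refolding.

Your surplus primer could similarly be consumed by polymerase during digestion, preserving its label in short duplexes. No proportion can be predicted, but assuming that every spot is full-length risks an overcount.

The precedent is Dpo4, a lesion-bypass polymerase that turns residual primers into dimers at 37 °C. Exonuclease I spares those duplexes and cannot be relied on to reach the primers first. Whether Therminator behaves likewise needs testing. Please remove polymerase and dNTPs by column directly after fill-in, add magnesium-containing buffer, and only then digest. Compare this with your original route on a fluorescence-scanned native gel, looking for new short bands. Without that evidence, add exonuclease directly only to preparations whose PCR leaves no detectable primer.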